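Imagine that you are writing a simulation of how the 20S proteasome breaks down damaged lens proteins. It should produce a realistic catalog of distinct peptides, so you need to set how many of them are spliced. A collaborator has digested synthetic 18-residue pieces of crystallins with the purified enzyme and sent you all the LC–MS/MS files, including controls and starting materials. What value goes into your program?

You will be tempted to enter the pooled percentage, or even raise it because proteins allow more pairings. Either choice could overshoot severalfold. The spliced share tends to drop as substrates grow. Roughly one in two products carrying an original end is spliced, but only about one in eight from the interior is. An 18-mer has little interior, whereas a protein has little else.

So take an early digest and remove whatever appears without enzyme. Then look in the starting material for faulty chains, especially deletions, and discard products with matching junctions. Once cut, those chains imitate splicing, and an enzyme-free tube cannot reveal the resulting fragments. Confirm crucial products using a second, independent synthesis.

Now set aside every product containing the substrate's first or last residue, checking both splice partners and flagging doubtful cases. Among the remaining unique products, divide spliced by total. That is your parameter.

Treat it as an approximation of sequence diversity, since the terminal/internal split is unconfirmed in whole proteins. Ask for longer substrates, and see whether your internal fraction holds steady.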